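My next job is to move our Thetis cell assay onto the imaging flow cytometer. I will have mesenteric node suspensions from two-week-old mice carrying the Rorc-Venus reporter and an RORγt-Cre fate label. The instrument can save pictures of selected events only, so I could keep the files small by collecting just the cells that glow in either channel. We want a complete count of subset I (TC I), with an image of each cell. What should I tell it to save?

I can't make either colour a condition for saving. Venus is undetectable in about 40–50% of TC I in these pup nodes, and RORγt-Cre fails to label most of that negative group. Even accepting either signal would lose real TC I.

Surface staining gives me a workable route. Among live CD45-positive singlets, I'll reject cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88, Ly6C or high Siglec-F. I'll then save and count every MHC class II-high, NCAM1-positive cell, and record that total with its Venus-positive and Venus-negative shares.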